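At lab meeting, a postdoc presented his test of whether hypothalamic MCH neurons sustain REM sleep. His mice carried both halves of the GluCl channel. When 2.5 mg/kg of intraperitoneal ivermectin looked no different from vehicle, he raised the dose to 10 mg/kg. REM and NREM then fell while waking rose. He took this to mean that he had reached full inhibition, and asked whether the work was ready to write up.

He may have stepped over the usable window. The low dose can be too weak even with a complete channel, while the high one can cause exactly this sleep loss without one. His recordings therefore support no conclusion about MCH cells yet.

The next dose to try is 5 mg/kg, although the evidence behind it is limited. He should verify that it inhibits the cells and leaves sleep intact in β-only controls, which lack functional channels. Only a change from vehicle beyond that seen in those controls should be credited to silencing.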